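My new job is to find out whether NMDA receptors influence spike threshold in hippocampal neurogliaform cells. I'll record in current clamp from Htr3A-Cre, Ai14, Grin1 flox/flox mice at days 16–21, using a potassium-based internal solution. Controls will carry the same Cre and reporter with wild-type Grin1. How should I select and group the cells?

The usual worry is that Cre or the red protein alters excitability, but both groups carry them, so I can set that aside.

What bothers me more is inferring each cell's condition from a tool's supposed reach. Missed cells end up in the wrong group and distort the answer. Small tracer injections in developing cortex do this by missing the earliest-born neurons, which are then assigned to another projection class by default. My default would be that red means receptor-free. Spared cells would push the mean threshold towards control, and I might dismiss a real effect.

For this cross, the escape is known, though its cause isn't. Only about a quarter of red cells have no synaptic NMDA current, and half have NMDA/AMPA ratios above 1, much as at days 6–11. I can't borrow the nearly complete loss that Nkx2.1-Cre achieves with this allele.

Since I can't get the ratio in current clamp, I'll first calibrate a proxy in cells where I can measure both. Spontaneous excitatory event rates above the control maximum, around 4 Hz, pick out most affected juvenile cells. Once I've confirmed that cutoff, I'll classify every cell, budgeting at least two recordings per affected one. I'll compare thresholds with presumed escapers in the same slices, and never test event rate itself as an outcome.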